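The pellet that calcium chloride brings down from a gentle kelp extract is easy to dry, weigh and record as alginate. Sugar analysis can reveal that much of it is something else, including a polysaccharide rich in fucose.

A sludge test makes a comparable entry when it records all carbon lost from solution as biodegraded. Some leaves without being metabolised, probably by adhering to solids. In each case, unrelated contributions swell a number that bears one name.

**Exercise**

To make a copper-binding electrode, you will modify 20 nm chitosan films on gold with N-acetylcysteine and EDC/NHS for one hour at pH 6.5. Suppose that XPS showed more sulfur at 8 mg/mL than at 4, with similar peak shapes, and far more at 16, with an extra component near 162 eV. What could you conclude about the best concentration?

**Solution**

Total sulfur, like pellet weight or missing carbon, includes whatever else contributes. The 162 eV component is sulfur bound to gold, so the total at 16 mg/mL overstates grafting.

The earlier cases suggest measuring the wanted component and carrying on. That fails here, because excess thiol appears to unseat the film as it binds the gold. The jump may signify coating loss, and even the sulfur left after subtraction may not be on chitosan.

Reject 16 mg/mL, but do not yet accept 8. Films start thinning and exposing gold before gold-bound sulfur becomes detectable, so integrity must decide first. Obtain Au 4f and dry thickness, and reject any film that shows rising gold and is thinner than a buffer-only control. Among intact films, choose the lowest concentration at which total sulfur multiplied by the 164 eV fraction levels off.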